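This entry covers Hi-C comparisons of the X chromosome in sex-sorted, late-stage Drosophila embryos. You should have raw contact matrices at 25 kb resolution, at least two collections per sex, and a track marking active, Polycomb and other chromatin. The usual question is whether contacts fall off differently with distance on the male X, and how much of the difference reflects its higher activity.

1. Equalize cis coverage, balance chromosomes separately and fit log-log slopes over 50–375 kb. This controls depth only.
2. Simulate homologs tethered, then apart and untethered, with identical states. Unpairing alone should flatten decay, probably because lone fibres bend more easily.
3. Let the chains refold. Filtering out inter-homolog reads keeps the paired shape and steepens the curve instead.
4. Compare simulated and measured shifts by state before crediting activity. The prediction comes from one model, and a shift shared by inactive chromatin is your check on it.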